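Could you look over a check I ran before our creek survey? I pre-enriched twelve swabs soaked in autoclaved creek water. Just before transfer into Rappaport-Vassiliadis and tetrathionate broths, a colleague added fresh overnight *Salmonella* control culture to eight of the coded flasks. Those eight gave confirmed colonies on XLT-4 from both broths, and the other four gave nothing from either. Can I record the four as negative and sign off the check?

Yes, you can. Two negative broths are doubtful when a sample carries wild *Salmonella* from surface water. Those cells can remain culturable in the pre-enrichment yet fail in both broths, possibly because of stress, and finding them takes a direct streak onto XLT-4.

Your water was autoclaved, however, so it contributed no living cells. The only *Salmonella* came from a fresh laboratory culture added at transfer, and you recovered it from every flask that received it. The other four are blanks, with nothing for an extra plate to rescue.

Finish in the ordinary way:

1. Record the eight spiked flasks as positive and the four blanks as not detected.
2. File the code key with the media lot numbers, incubation times and temperatures.
3. Sign off the check as showing that both broths recover the control strain, with no sign of cross-contamination.

Keep the conclusion to that wording, because a healthy strain cannot show how well cells from an untreated creek will be recovered. These twelve flasks need no further culture.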